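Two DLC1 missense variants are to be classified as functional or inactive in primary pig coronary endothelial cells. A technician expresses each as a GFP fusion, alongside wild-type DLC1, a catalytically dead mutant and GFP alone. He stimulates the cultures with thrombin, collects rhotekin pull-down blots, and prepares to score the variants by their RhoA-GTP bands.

**1. Why might his scoring fail?**

Even functional DLC1 can leave total RhoA-GTP undiminished while blocking activation at the basal membrane. Working variants could therefore look inactive.

**2. Which measurement avoids this?**

He should image dT-2xrGBD, a relocation sensor for endogenous active Rho, by total internal reflection fluorescence. Each cell's score is its background-subtracted footprint intensity 2 minutes after thrombin, divided by its prestimulus mean.

**3. What marks a functional variant?**

It flattens the rise seen with GFP and the dead mutant across at least three independent experiments. He should first confirm that wild-type DLC1 does so in pig cells.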